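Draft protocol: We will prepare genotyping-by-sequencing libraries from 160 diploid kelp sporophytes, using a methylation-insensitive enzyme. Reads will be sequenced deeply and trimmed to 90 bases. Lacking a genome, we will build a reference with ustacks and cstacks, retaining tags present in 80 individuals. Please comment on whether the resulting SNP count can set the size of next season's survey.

The count comes after records have been matched across individuals and filtered for completeness. In any such pipeline, a failed match becomes an absence, and the filter then removes the evidence.

Here the matching falls to cstacks, which can drop most shared tags in plants without warning. Deep loci seem vulnerable, perhaps because their accumulated errors resemble repeats. Kelp may or may not suffer, but if it does, you will underestimate marker yield and budget for sequencing you don't need. Settle this before sizing the survey:

1. Give each ustacks consensus sequence a unique name containing its sample identifier, and pool them in one FASTQ file with constant, high quality scores.
2. Merge by running ustacks with `-m 1 -M 2 -N 4`. A depth of one suffices because each record is already a locus.
3. Keep clusters representing at least 80 distinct individuals, and check that they include nearly all the shared cstacks tags.
4. Screen for repeats, since your enzyme doesn't favour low-copy DNA.
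5. Compare tags all-against-all with blastn, and keep one per group at 98% identity or above. Otherwise a heterozygote can appear as two homozygous loci.
6. Align reads with Bowtie 2, call SNPs with GATK, and plan the survey from that count.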